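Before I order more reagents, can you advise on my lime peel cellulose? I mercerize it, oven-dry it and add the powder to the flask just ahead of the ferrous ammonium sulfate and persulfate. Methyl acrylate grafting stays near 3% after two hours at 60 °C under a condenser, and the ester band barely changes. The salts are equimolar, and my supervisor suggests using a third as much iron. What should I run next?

Tiny gains and an unchanged ester band can result when dried cellulose meets the reagents before it has reswollen, probably because its grafting sites remain buried. Test that before changing the iron or excluding air, as neither is likely to help.

Give 0.5 g of powder 24 hours of slow stirring in 100 mL of water at room temperature, then run your equimolar reaction in that suspension. Expect a large increase if swelling is the obstacle. Fibers may differ, so replicate this alongside your present procedure and prolong the soak until grafting stops improving.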